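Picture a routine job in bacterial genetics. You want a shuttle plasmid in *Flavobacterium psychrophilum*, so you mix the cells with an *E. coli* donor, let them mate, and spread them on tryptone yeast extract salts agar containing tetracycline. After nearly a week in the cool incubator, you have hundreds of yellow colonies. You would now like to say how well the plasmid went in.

Tetracycline, and nearly a week: that pairing would stop anyone who knows this organism. On this agar, recipients can produce hundreds of colonies by day six or seven even when the donor has no plasmid to give. A successful mating yields about as many, so your plate demonstrates neither success nor failure. Would killing the donor more thoroughly help? No, because the impostors are recipients.

The most useful thing you can change is the marker. Swap the tetQ coding sequence for aac(6′)-aph(2″), keep the expression signals, and plate on gentamicin at 10 micrograms per millilitre. Expect real transconjugants in three or four days.

Alongside, mate the same donor strain without its plasmid, matching cell numbers, plates and incubation. That control should grow nothing. Look daily, pick while it is blank, restreak beside the parent, and extract the plasmid before you trust any count.

The evidence for this advice is narrow, so let your own control decide. If it stays blank on tetracycline and your colonies contain the plasmid, you can keep tetracycline.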